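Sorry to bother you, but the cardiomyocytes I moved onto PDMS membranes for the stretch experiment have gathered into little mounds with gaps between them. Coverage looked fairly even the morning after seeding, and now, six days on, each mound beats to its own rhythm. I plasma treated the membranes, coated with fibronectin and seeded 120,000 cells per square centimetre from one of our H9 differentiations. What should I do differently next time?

I'd anchor the fibronectin more firmly. Even coverage followed by mounds usually means that the cells attached, started contracting and pulled themselves and their coating off the PDMS. The separate rhythms simply reflect lost contact between islands.

- Improve the coating first. Adsorbed fibronectin holds poorly under load, and plasma-treated PDMS starts turning hydrophobic again within hours. Straight after plasma, apply fresh dopamine hydrochloride at 2 mg/mL in 10 mM Tris, pH 8.5, for one to two hours. Rinse thoroughly, then coat with 20 to 50 µg/mL fibronectin overnight and keep it wet. If the brown polydopamine tint hampers imaging, APTES followed by glutaraldehyde is a good alternative, with extensive washing.
- Seed more densely. Your 120,000 cells/cm² is on the low side after replating losses, and small gaps widen under tension. Try 200,000 to 250,000 viable cells/cm², with 10 µM Y-27632 for the first 24 hours.
- Check purity. Non-myocytes can proliferate and pull cardiomyocytes into clusters. Bare gaps suggest failed adhesion, whereas gaps filled with flat, non-beating cells suggest overgrowth. Lactate select if the batch is below about 80% cTnT positive.

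Before committing another full batch, compare your current coating with polydopamine at both densities, alongside the same cells on fibronectin-coated plastic, and photograph them daily for a week. Mounding only on PDMS implicates the surface, while mounding on plastic too points to the cells or density. In that case, if they were unpurified and moved after about day 20 of differentiation, try days 12 to 18, since older cells may regroup into poorly connected clusters. If anchored fibronectin still fails, try Matrigel over the polydopamine. If you cast your own membranes, cure them fully, soak them in ethanol and dry them before plasma to reduce uncured residue.

The present mounds are unlikely to spread back into a sheet, so I'd start afresh. Begin stretching once beating is synchronous, usually on day three or four, and ramp up from 2 to 3% strain, keeping an unstretched membrane to reveal any spontaneous peeling.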